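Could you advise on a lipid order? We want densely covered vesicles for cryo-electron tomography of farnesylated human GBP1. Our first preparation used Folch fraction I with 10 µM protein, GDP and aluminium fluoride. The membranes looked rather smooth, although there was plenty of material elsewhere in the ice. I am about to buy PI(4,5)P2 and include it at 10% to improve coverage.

Order brain polar lipid extract and cholesterol instead. The surrounding material is probably GBP1 discs and stacks, which sequester the farnesyl anchors and predominate with Folch. More negative charge, whether from PI(4,5)P2 or phosphatidylserine, is unlikely to redirect them.

Prepare polar extract, Folch with 25% cholesterol, and plain Folch in parallel, expecting binding on the first two. That comparison matters because the sparse findings across laboratories are inconsistent. Collect tomograms from whichever preparation shows both increased protein-to-membrane FRET after activation and a layer about 28 nm thick hugging the vesicles.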